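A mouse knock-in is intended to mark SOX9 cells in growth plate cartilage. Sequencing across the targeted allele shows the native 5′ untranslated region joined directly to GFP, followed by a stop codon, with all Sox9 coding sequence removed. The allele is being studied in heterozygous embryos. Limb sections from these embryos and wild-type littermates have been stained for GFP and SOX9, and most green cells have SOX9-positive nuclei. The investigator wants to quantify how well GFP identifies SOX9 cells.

Most people would count double-positive cells, and here that is the right approach. The reason follows from where each signal originates.

GFP comes from the targeted allele. Antibody signal comes from any protein bearing the relevant epitopes, so in general it is the sum of native protein, recognizable reporter protein and background. The second term appears when a construct retains native codons in frame with GFP and the antibody binds the resulting fusion. Green cells then stain automatically, and an independent readout is needed.

This allele has been sequenced and contains no Sox9 coding sequence. It cannot supply a SOX9 fragment, so that term drops out. Specific staining comes from the intact allele, and a cell making GFP inappropriately is free to score negative. Overlap therefore tests the reporter, and the count can proceed.

1. Image single confocal planes in matched regions, with enough gain to see weak nuclei. Set thresholds using the usual background and single-label controls.

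2. Use the littermate sections as the reference for normal nuclear staining. Losing one Sox9 copy affects cartilage, so state that the counts describe heterozygotes.

3. Identify cells with a nuclear counterstain and score each channel separately.

4. Divide double positives by all GFP-positive cells. This gives the chance that a green cell contains SOX9.

5. Divide double positives by all SOX9-positive cells. This gives the share of the target population that the reporter finds.

6. Report both fractions for each embryo, with their variation, and note where mismatches lie. GFP can persist after a native protein disappears, so position along the growth plate is informative.

High values for both fractions support faithful labeling in this tissue at this age. There is no fusion to test in cultured cells and no reason to substitute an indirect marker comparison.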